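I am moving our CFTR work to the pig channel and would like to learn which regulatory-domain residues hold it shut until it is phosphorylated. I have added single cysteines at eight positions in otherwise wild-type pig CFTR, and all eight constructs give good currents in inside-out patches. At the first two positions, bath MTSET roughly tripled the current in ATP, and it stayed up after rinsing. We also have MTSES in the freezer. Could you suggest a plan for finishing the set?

CFTR can respond to these reagents without any engineered cysteine. Human C832A-CFTR, which retains other native cysteines, gains two- to threefold in current with cytoplasmic MTSET, with or without PKA, and the pre-PKA gain survives washout. Just 50 µM MTSES inhibits it strongly and irreversibly. Your tripling therefore does not yet show that either position was labeled. Findings differ between labs and may not transfer to pig, so measure both effects on your parent first.

Put the parent, then each mutant, through these steps:

1. Record for at least three minutes in 1 mM ATP without PKA.
2. Apply 50 µM MTSET until the current levels off, and check whether more adds anything.
3. Wash it out with ATP still present.
4. Add 75 nM PKA and record the plateau.
5. Subtract leak, then calculate F = I(after MTSET)/I(ATP alone) and A = I(after MTSET)/I(after subsequent PKA).

The deciding test is whether a mutant's F significantly exceeds the parent's. Responsive human sites rise very roughly ten- to twentyfold, though that is no cutoff. Report A too, because tiny baselines make F noisy, while general potentiation should largely cancel in A.

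For each candidate, apply MTSET after PKA in separate patches. Excess stimulation confined to the unphosphorylated state supports relief of inhibition, without excluding direct stimulation. Substitute alanine to test the native side chain, since an adduct can disturb neighbors and cysteine itself can preserve inhibition. Then mimic the adduct with lysine and look for activity without PKA, without assuming that charge explains it.

Leave MTSES out of the scan if it inhibits your parent, because dividing by a strongly suppressed control is unreliable. For negative charge, consider aspartate, glutamate or a cysteine-free channel shown to tolerate MTSES, and validate whichever you choose.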